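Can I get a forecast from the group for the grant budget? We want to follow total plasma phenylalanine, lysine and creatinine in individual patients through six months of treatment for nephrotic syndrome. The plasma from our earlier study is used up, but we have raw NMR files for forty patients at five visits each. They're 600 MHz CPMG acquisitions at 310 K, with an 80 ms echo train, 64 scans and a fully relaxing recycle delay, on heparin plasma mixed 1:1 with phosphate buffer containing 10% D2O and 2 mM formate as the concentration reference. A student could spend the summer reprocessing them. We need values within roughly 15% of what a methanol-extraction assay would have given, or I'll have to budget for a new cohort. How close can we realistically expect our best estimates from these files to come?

Saturation is not a concern with a fully relaxing delay, and 64 scans at 600 MHz should give usable signals, although phenylalanine will be weak. Formate binds protein far less than TSP does, and its endogenous concentration, typically tens of micromolar, is small beside the addition. Nephrotic lipoproteins will complicate fitting, chiefly for lysine, whose resonances are already crowded.

The larger issue is whether the metabolites survive the echo train as well as formate. Reversible association with albumin speeds their relaxation, whereas methanol extraction releases bound material. Since albumin may double during remission, ordinary integration risks a changing underestimate that resembles a smooth treatment response. Neither a fixed correction nor using patients as their own controls would remove it.

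That does not make the loss unrecoverable. These metabolites bind weakly, so exchange is likely to be fast, with one averaged signal representing both free and bound molecules. The relaxation that reduces its area also broadens it, and the raw files preserve that width. With formate accounting for field inhomogeneity, each extra hertz implies a surviving fraction of exp(−π × 1 × 0.080), or about 0.78. Each spectrum can therefore supply its own correction. Assuming multiplet fitting recovers widths to 0.3 to 0.5 Hz, the correction contributes roughly 8 to 13% uncertainty. That is plausible for creatinine, somewhat harder for phenylalanine and hardest for lysine.

What remains unmeasured is whether width faithfully reports the loss. A slowly exchanging pool would be missed, while exchange broadening refocused by the pulse train would cause overcorrection. Testing this does not require the original plasma, only comparable samples measured both ways.

The forecast, with moderate confidence, is that linewidth-corrected estimates will typically fall within about 10% for creatinine, 10 to 15% for phenylalanine and 15 to 20% for lysine, which is borderline. The budget should fund the reprocessing rather than a new cohort, with an early comparison of the identical NMR protocol against methanol extraction on about a dozen fresh samples spanning nephrosis to remission.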